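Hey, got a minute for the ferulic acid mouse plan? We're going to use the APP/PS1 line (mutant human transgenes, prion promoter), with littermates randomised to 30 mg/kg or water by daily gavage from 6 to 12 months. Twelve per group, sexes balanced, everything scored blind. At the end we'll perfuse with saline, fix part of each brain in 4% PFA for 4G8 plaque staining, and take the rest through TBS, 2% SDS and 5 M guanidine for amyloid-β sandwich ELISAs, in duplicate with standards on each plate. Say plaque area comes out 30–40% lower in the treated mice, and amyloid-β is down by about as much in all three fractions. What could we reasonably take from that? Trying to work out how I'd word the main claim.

Let's start with what these methods need. Sequential extraction and 4G8 staining were developed for brains containing aggregated human amyloid-β, and at 12 months our APP/PS1 mice have plenty. TBS takes the soluble pool, SDS takes membrane-associated and more loosely aggregated material, and guanidine dissolves the resistant deposits. Provided we dilute the denaturants and match the standards' buffer, the ELISAs suit this tissue.

Could we just be moving peptide between pools, or hiding it from the antibody? Redistribution should raise one fraction as another falls, but all three drop. Masking would have to reduce tissue staining and survive guanidine denaturation to a similar degree, which is unlikely. And although 4G8 also recognises APP, that cellular staining is distinguishable from plaques and wouldn't explain the ELISAs.

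We also have an artificial promoter driving production. Ferulic acid could conceivably lower transgene expression, but we have no particular reason to expect that, and the amyloid reduction would still be real. A full-length APP and PS1 blot would address it if we wanted to discuss mechanism.

So we can take the result at face value: "Daily oral ferulic acid at 30 mg/kg from 6 to 12 months reduced cerebral plaque area and soluble, detergent-soluble and guanidine-soluble amyloid-β by approximately 30–40% in APP/PS1 mice relative to vehicle." Since deposition continues throughout that window, we can describe this as reduced accumulation. Clearance of existing plaques, a particular mechanism and cognitive benefit would each need their own evidence.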